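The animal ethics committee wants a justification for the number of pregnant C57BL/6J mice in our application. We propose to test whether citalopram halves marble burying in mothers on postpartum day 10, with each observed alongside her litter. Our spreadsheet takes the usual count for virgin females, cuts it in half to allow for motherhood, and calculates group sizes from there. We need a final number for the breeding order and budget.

The order depends on how large a decrease is possible. For two groups at 80% power and a two-sided 5% level, each needs about n = 2 × (1.96 + 0.84)² × (SD / d)², or 16 × (SD / d)², where d is the expected difference.

Counts stop at zero, so d cannot exceed the vehicle mean. Halving a typical virgin count predicts five of 20 marbles, giving d = 2.5. Yet dams with pups bury about one, in home or novel cages. The spreadsheet therefore budgets for an impossible decrease.

Plan to test dams alone, with litters kept warm beyond earshot for a constant time. Pilot untreated dams to obtain the separated mean S, its SD, and the pups-present mean P, since existing evidence comes from one laboratory. Halving gives d = S / 2, which should fit within the available room, roughly S − P. Thus n = 64 × (SD / S)². Order twice that, plus allowances for the pilot and failed litters.

Choose the dose in dams too. Repeated low-dose citalopram can bring them near P while leaving virgins unaffected.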